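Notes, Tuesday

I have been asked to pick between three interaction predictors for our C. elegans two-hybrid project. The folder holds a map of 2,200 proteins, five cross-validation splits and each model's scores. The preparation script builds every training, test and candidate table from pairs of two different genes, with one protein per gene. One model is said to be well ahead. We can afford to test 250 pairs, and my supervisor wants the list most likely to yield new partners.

Data like these come from screening baits against preys, hiding some of the positives, and asking models to recover them from a pool of candidates. What a good score means depends on what went into that pool. If it includes proteins paired with themselves, a model can get ahead by favoring homodimers, which are much more common per candidate than other interactions. I would then need separate comparisons for the two kinds of pair.

Our script, though, uses two different genes for every pair, in training, testing and candidates alike. With one protein per gene, there are no self-pairs anywhere. No model can have gained from them, and masking would remove nothing. I can evaluate the tables as they stand.

First, for each split, I will rank the same candidates with all three models, leaving out that split's training pairs.

Second, I will count held-out positives in each top 250 and divide by 250. That cutoff matches our budget. I will also calculate the area under the precision-recall curve and note the fraction of candidates that are positive, as the chance level.

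Third, I will compare the models split by split to see whether the reported lead is consistent.

Fourth, I will make the usual hub check, ranking pairs by the product of their training degrees and looking at performance within degree groups. That tells me whether the winner offers more than pairing up well-connected proteins.

Finally, I will send the winner's best 250 new pairs for testing alongside positive and random reference pairs. I will report positives/(positives + negatives) with a confidence interval, and list autoactivators and failed tests separately.

If the favorite stays ahead, I will recommend it as the better partner finder, since finding partners is the only task these tables contain.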